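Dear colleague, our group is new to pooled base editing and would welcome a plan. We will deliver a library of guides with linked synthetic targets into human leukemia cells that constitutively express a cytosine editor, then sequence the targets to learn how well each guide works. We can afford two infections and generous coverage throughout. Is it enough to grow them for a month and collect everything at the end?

Collect earlier, and more than once. In such cultures, mean editing and agreement between replicates both decline from about three weeks after infection, and maintaining coverage does not prevent it.

Freeze pellets from each infection every three or four days. Compare mean editing and replicate correlation across harvests, expecting a stable stretch around days 10–17. Remove guides under 100 reads in any retained sample, then sum each guide's reads over that stretch within each infection. Recheck agreement before combining the two. Report efficiencies from days 10, 14 and 17 together, with later harvests excluded.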